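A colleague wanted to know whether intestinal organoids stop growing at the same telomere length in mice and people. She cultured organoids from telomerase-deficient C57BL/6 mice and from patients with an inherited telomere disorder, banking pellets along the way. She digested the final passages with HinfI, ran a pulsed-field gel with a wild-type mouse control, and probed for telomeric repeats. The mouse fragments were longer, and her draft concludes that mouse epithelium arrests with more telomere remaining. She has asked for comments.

The conclusion does not follow yet, because the blot measures repeats together with the DNA extending inward to the nearest HinfI site. That stretch is roughly 10 kb in these mice and only a few kilobases in people. It can inflate a short mouse telomere two- to threefold, so removing it could erase or reverse her difference. The banked pellets allow her to estimate it.

1. She should assemble wild-type, early, middle and final mouse passages to cover a wide range of lengths on one background.

2. She should quantify the digests fluorometrically and load equal masses on one pulsed-field gel. Short samples also belong on a constant-field 0.7% gel, because missing fragments below about 5 kb raises the mean further.

3. After denaturing and probing, she should record background-subtracted intensities ODᵢ at lengths Lᵢ. Total signal is I = ΣODᵢ, and mean length is M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

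4. She should fit M = S + kI separately for each gel. Signal tracks repeat content, so the intercept S estimates the average subtelomeric length. Curvature or disagreement between gels calls for a look at loading and interstitial repeats.

5. She should report M − S with its uncertainty beside the raw mean. The patient values need their own offset or sequencing.

6. She should check the comparison by quantitative FISH, mixing both species' metaphases on one slide and identifying them by centromere position. Relative intensities should match the corrected lengths.

In arrested cultures, M may be too near S for subtraction to be informative. She should then ligate an overhang-complementary adapter to undigested DNA and measure tracts from adapter to subtelomere by nanopore sequencing. Complete reads favor short telomeres, so she should sort reads longest first and stop including them when read length drops below the running median tract length. The revised draft should give that median and the fraction under 3 kb.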